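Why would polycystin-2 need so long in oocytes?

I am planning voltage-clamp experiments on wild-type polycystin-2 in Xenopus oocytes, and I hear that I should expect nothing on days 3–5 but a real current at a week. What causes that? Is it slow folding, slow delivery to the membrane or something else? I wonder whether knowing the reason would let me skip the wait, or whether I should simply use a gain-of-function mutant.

Inject 90 ng of wild-type mRNA, shake the oocytes continuously and record on day 7. The cause of the delay is unknown, so I cannot tell you that folding or trafficking is responsible. Waiting does work, however: the same dose that looks inactive on days 3–5 produces measurable current at a week.

To identify that current, compare it with water-injected oocytes of the same age, and co-inject another group with the dominant-negative pore mutant D643K at a 1:1 mRNA ratio. Polycystin-2 current exceeds the first control and is suppressed in the second.

The gain-of-function mutant F604P gives an open channel by day 5 at 30 ng, but it can misrepresent normal regulation. Polycystin-1 with an engineered immunoglobulin kappa signal peptide roughly doubles wild-type current, yet cuts inward current through F604P. The mutation is the likely explanation, although with only a third as much mRNA, expression load or subunit ratio could also contribute.

Since your subject is the normal channel, allow the full week.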